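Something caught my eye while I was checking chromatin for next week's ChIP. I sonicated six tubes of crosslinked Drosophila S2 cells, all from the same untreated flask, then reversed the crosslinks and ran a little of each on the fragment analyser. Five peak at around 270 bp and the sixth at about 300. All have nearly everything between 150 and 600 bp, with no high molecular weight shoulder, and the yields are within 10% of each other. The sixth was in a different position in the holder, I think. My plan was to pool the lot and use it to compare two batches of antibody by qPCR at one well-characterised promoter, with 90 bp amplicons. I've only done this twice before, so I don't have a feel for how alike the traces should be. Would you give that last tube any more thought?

No, I'd pool all six and carry on. Peaks at 270 and 300 bp are well within normal variation between tubes, and holder position could easily account for the difference. What matters is that the size ranges and yields agree and there is no high molecular weight shoulder.

Fragments of 150 to 600 bp suit 90 bp amplicons well, and pooling means both antibody batches see identical chromatin. I wouldn't give the sixth tube extra cycles. For future preps, a tube deserves attention if it has a substantial fraction above about 1 kb, a peak shifted by a couple of hundred base pairs, or a much lower yield.

For next week, I would do the following:

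- Clear the chromatin at top speed for 10 minutes at 4 °C if you haven't already, pool and mix it, then snap-freeze single-use aliquots and keep them at minus 80 °C.
- Use equal masses of the two antibodies, typically 2 to 5 µg with 10 to 25 µg of chromatin. Check both stock concentrations, since they can differ between lots.
- Run the batches side by side, with two or three IPs each, so you can tell a batch difference from handling variation.
- Include an IgG control and save 1 to 5% as input. Add primers for an unbound region, then compare both percent input and enrichment over that region, because a batch can recover more DNA simply by being stickier.

If you have chromatin to spare, also try both batches at a quarter of the usual amount, since excess antibody can hide a weaker lot.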